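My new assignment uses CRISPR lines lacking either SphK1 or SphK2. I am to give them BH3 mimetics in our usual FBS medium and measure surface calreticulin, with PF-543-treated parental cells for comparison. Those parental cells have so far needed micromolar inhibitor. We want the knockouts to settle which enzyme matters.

A quick run could wrongly dismiss SphK1. Serum supplies its product, sphingosine-1-phosphate (S1P), potentially masking both knockout and inhibitor. I will rinse the cells and treat in 5% delipidated FBS from the outset, with ordinary FBS alongside and submaximal mimetics in each. Within each medium, I will divide stimulated knockout or inhibitor signals by the stimulated parental control. Enhancement with SphK1 loss and 100 nM PF-543 would support SphK1 blockade being sufficient there. Masking remains unproven, so I will check whether restoring albumin-bound S1P reverses the enhancement.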